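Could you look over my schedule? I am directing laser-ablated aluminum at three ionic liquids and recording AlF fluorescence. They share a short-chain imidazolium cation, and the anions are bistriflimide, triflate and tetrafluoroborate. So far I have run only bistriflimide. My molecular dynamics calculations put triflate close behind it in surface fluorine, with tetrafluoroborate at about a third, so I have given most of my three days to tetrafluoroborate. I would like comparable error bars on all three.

Give most of that time to triflate. The anion can shift AlF yield more than tenfold in ways that surface fluorine does not predict. Tetrafluoroborate should roughly match your reference, while triflate will probably be ten to fifteen times weaker, despite sharing its CF₃ groups.

These expectations may not carry exactly between instruments, so spend the first morning alternating each liquid with bistriflimide at one high fluence. Divide each integrated signal by the reference signal to get r. Then allot the reference time divided by r when signal shot noise dominates, or by r² when background does.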